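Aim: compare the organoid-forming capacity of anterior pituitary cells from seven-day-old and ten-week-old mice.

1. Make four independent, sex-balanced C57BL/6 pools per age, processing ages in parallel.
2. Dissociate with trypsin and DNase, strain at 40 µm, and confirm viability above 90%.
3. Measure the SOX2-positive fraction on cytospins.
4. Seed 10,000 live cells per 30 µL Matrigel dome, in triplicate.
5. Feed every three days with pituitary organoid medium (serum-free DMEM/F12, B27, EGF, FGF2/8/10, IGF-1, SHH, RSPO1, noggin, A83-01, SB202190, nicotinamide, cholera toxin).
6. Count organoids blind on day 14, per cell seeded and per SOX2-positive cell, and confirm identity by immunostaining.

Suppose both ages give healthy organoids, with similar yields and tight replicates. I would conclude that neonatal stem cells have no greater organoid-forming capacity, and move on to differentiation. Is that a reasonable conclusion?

An organoid count reflects both what the cells can do and what the medium lets them do, so we should ask whom this recipe suits. It is essentially the cocktail developed for adult mouse pituitary. Using it to compare capacity assumes that it serves both ages about equally well.

That is doubtful at seven days. Adult stem cells are largely quiescent, and the cocktail supplies strong signals to wake them. Neonatal cells come from a growing gland, are already more active, and may need a different balance of growth factors and inhibitors. Ingredients that help adult cells could be unnecessary or even restrictive for them. Equally, strong stimulation could lift adult cells to the neonatal level. Either way, we could see healthy organoids and matching counts despite a real difference. Healthy appearance tells us only about the cells that grew, and tight replicates would simply reproduce the same bias.

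Could dissociation explain a tie instead? Adult tissue may digest differently, but parallel processing, high viability and measuring SOX2 after dissociation make that less worrying. Different stem cell abundance is addressed by counting per SOX2-positive cell, and immunostaining guards against counting unrelated structures. Crowding or fusion could compress the counts, although that becomes a serious concern mainly if the domes look packed, which we would see while scoring. None of these checks tells us whether the medium favours one age, because every dome receives the same one.

I would conclude only that the two ages give similar yields in this adult-derived medium. Before dismissing a neonatal advantage, I would add one small comparison, growing both ages in the full recipe and in a few variants with the main growth factors or inhibitors reduced or omitted. If yields still match under each age's best condition, moving on is reasonable. I am fairly sure the present design cannot support the broader conclusion and risks hiding a difference, though I am less sure how large that difference would be.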